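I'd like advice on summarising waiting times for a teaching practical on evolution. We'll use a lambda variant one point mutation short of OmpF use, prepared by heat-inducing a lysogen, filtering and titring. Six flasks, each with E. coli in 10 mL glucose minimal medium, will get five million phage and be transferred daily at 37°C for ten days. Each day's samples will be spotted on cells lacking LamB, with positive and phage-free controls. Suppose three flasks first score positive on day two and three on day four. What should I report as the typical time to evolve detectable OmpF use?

Let's start with what a waiting time assumes. The method suits individuals who all begin without the event, whereas we have populations of millions, drawn from a stock that has already replicated. Could some flasks receive an OmpF user on day zero?

They could. A particular point mutation might occur at a frequency of very roughly one in ten million in an induced lysate, so five million phage would usually contain none or one. But would that founder buy two days? If the population grows about a thousandfold, we get around a thousand descendants from it. That same growth produces billions of new genomes, and so roughly hundreds to thousands of fresh mutants in every flask. The founder therefore adds something comparable to the first day's ordinary supply. To dominate the timing, we would need a jackpot stock with many founders per flask, which is unlikely after a single induction and would tend to make all six flasks early together.

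Most of our wait is probably for mutants to become common enough to show in a spot. That depends on selection, which strengthens as hosts with reduced LamB take over, and its timing can vary among flasks. Once it is strong, a roughly twofold head start counts for little. We therefore have no need to read the day-two flasks as carry-over, though plating an inoculum's worth of stock on cells lacking LamB would cheaply exclude a jackpot.

So we report a median of three days to first detectable OmpF use, with a range of two to four days and all six flasks positive. The mean is also three. We should show the raw values, since three is the midpoint between the two groups, and explain that these are detection times at daily resolution, with the mutation itself arising earlier.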